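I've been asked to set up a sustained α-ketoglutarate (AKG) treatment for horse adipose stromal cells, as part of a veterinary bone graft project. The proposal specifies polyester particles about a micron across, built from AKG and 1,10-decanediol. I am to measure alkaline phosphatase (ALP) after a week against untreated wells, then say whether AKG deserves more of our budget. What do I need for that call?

I need more than one polymer. Each AKG released comes with roughly one diol, so I can't treat the diol as mere packaging. In mouse MC3T3-E1 pre-osteoblasts, decanediol particles of this size can push ALP down, while 1,8-octanediol particles push it up. Freed diol might be why, though residues or the particles themselves could be. I don't know that horse cells behave alike, but I would risk rejecting AKG over a poor choice of monomer.

So octanediol will be my starting material, with size-matched decanediol particles as the challenger. I'll dose each at 20, 60 and 120 µg/mL and measure day 7 viability and ALP per cell. My controls will be no treatment, PLGA particles, and free diol at the level complete hydrolysis would give. Anything promising goes on to mineralization and macrophage cytokine assays.

If both are tolerated and equally active, I can pick on release. If decanediol harms cells only as particles, I'll repurify and repeat. If that fails, or the free diol also hurts them, I'll judge AKG using octanediol.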